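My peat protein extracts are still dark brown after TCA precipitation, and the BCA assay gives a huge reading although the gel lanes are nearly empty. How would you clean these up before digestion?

I'd switch to phenol extraction followed by a short gel cleanup. TCA precipitates humic substances along with protein, and they react strongly in BCA, so trust the gel: you probably have little protein.

1. Resuspend the pellet in 2% SDS, 100 mM Tris pH 8 and 20 mM DTT, and heat for 10 minutes at 95 °C. Sonicate if needed, since TCA pellets dissolve poorly.
2. Add sucrose to 30% and an equal volume of Tris-buffered phenol in a fume hood. Shake for 20 minutes and spin at 10,000 g for 10 minutes.
3. Keep the upper phenol phase and wash it twice with sucrose buffer.
4. Precipitate overnight at −20 °C with five volumes of 0.1 M ammonium acetate in methanol. Wash twice with that solution and twice with cold 80% acetone.
5. Dissolve in sample buffer and run SDS-PAGE until the brown front clears the protein. Excise the stained region, digest in gel and desalt on C18.

Estimate protein from Coomassie staining against a known lysate, since humics also distort Bradford.

Try one sample first, alongside an aliquot spiked with 10 µg BSA. If the BSA disappears, you're losing protein during cleanup, so check the discarded fractions. If it survives but the lane is otherwise empty, re-extract 5 to 10 g of peat with hot SDS, bead beating and PVPP, skipping TCA.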